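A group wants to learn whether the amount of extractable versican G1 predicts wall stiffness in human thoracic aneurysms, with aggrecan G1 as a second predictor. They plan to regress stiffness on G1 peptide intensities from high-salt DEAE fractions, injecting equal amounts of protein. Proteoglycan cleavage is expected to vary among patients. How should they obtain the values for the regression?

Let an extract contain protein mass P and an amount T of versican G1, of which a share f is the cleaved fragment versikine. With response factor k, its signal at a fixed protein load is

S(extract) = kT/P.

Let the high-salt fraction recover shares a of large versican, b of versikine and p of all protein. Assuming the same response,

S(fraction) = S(extract) × [a(1 − f) + bf]/p.

The gradient separates versikine from this fraction, so b is smaller than a, and the multiplier falls as cleavage rises. Because f varies among patients, no single correction restores T/P. An apparent association with G1 abundance could therefore reflect cleavage. The extract signal has no such multiplier.

Aggrecan G1 also gives less signal in the high-salt fraction of this tissue. Fragment separation is only the probable cause there, so the equation should not be assumed for it, but its extract signal is higher whatever the reason.

The group should reserve extract before fractionation, deglycosylate and digest it, and regress stiffness on each protein's G1 intensity there, reporting whole-protein values separately.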